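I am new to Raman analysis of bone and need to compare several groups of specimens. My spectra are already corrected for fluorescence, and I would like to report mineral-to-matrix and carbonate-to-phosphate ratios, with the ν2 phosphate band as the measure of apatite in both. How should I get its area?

Get it from a curve fit, because part of that feature belongs to the organic matrix. A shoulder covering about 380–410 cm⁻¹ will raise your first ratio and lower your second if you integrate it. Do not pin a baseline to it either, as you would lose true mineral signal.

Work on 375–500 cm⁻¹, levelling it if necessary between 370–378 and 495–505 cm⁻¹. On your averaged spectrum, place an organic Gaussian within 388–397 cm⁻¹ and four phosphate Gaussians at about 420, 430, 450 and 460 cm⁻¹. Allow no negative heights, and stop the phosphate peaks from broadening into the shoulder. Carry the fitted centres and widths over to each spectrum, letting them move only slightly. Calculate each area as 1.0645 × height × full width at half maximum, and total the four phosphate ones, leaving the organic one out.

Then repeat from different initial guesses to see whether the total holds. If your spectra are too noisy for that, integrate 410–460 cm⁻¹ over the same baseline and state that some matrix signal remains included.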